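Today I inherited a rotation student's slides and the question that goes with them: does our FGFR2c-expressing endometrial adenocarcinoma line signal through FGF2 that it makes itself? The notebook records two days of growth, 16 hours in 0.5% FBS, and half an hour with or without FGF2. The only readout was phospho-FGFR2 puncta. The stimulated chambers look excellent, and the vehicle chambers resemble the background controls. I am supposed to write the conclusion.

Writing "no autocrine activation" now could mistake an effect of our preparation for a property of the line. Sixteen hours of starvation can drain endogenous FGF2. The excellent positive control would miss that, because it supplies the very thing that was lost.

I will repeat the experiment with fresh 10% FBS as the main condition and 0.5% as its overnight partner. Each needs vehicle, 10 ng/mL FGF2, 300 nM infigratinib, and ligand with inhibitor for the final half hour, with 5 µg/mL heparan sulfate everywhere. Alongside puncta per nucleus, I need the missing measurement, which is FGF2 staining in untreated chambers from both conditions.

If fed cells have ligand and inhibitor-sensitive phosphorylation, and starved cells lose both, the old slides were probably a false negative. I would then use anti-FGF2 and knockdown to separate cellular ligand from serum factors. If starvation preserves FGF2, the negative is credible.

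Either outcome is possible. Support for this effect is limited and labs disagree, since FGF loops in some other tumors withstand serum removal. My conclusion waits for the comparison.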